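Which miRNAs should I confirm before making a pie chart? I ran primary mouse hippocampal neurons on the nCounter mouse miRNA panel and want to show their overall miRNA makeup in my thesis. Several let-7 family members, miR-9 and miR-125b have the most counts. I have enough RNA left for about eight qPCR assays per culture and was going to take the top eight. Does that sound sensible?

Spend some of those assays on what neurons should contain. Your top eight cannot tell you whether a large slice of the pie is missing.

Look up miR-124 in the unfiltered data first. The human v1 kit can fail to register it even where qPCR suggests it is the main miRNA. Support for that is thin and the cause is unknown, so don't assume the mouse panel behaves alike. You can find out by running synthetic miR-124 on it.

Assay miR-124, other expected miRNAs with suspiciously low counts, and at least two anchors that read well on both platforms, perhaps miR-9 and miR-125b. If qPCR reveals an abundant species that the panel missed, work out this value per culture and anchor:

Missing count = positive-control-normalized anchor count × 2^(Cq anchor − Cq target).

For instance, a target crossing threshold two cycles earlier gets four times the anchor's count. Average the estimates, replace the failed reading and redraw every slice using the new total. Mark that slice as an approximation from qPCR, and check that the order survives with either anchor alone. If the panel already tracks the target, keep your counts.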